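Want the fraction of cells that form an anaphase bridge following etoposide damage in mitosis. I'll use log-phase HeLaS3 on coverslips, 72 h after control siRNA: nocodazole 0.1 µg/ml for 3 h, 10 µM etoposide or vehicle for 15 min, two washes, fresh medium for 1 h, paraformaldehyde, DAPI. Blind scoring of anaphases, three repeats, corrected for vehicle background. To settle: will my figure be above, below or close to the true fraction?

Nocodazole holds cells in prometaphase, and after washout they rebuild a spindle and reach anaphase in roughly an hour. Etoposide traps topoisomerase II on DNA, leaving breaks that generally do not stop a cell already in mitosis from dividing. Three hours of arrest will collect only roughly 10 to 20% of the culture, so most cells exposed to etoposide will be in interphase.

Could those cells supply the bridges? They would have to reach anaphase within 75 minutes of drug addition. G1 and S cells are hours away. Damaged G2 cells are held by the G2 checkpoint, and any that slipped through would still need most of that time to get from prophase to anaphase. They would be few beside the released cells, which accumulated for three hours. Scoring only anaphases therefore selects almost entirely for cells damaged in mitosis.

My figure should be close to the true fraction. I'll report the percentage of anaphases with a DAPI-visible bridge at 1 h, minus the vehicle value, with the spread across the three repeats.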